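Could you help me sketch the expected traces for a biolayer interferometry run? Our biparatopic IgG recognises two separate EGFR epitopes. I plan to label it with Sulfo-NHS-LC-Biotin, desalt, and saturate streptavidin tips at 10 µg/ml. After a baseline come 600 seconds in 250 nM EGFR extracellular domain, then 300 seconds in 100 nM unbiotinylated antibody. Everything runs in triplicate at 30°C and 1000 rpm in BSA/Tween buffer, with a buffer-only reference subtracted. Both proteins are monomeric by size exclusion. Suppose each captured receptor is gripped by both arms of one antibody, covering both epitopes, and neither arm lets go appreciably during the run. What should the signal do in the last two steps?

I'll start with what is exposed after each step. The tips carry antibody, which captures EGFR and thickens the optical layer. If both arms of one antibody then hold each receptor and stay put, both epitopes are covered. The soluble antibody recognises only those same epitopes, so it has nowhere specific to bind.

If this run misled me, I imagine it would be through a rise in the final step that I read as free epitopes. Working backwards, the soluble antibody could have stuck to the sensor or to the immobilised antibody, and a buffer-only reference would miss that because it never sees soluble antibody. To mimic a real sandwich, though, the sticking would have to give a sizeable fraction of the EGFR response. Here the antibody is unbiotinylated, monomeric and at only 100 nM, while the tips are saturated and bathed in BSA and Tween. I'd expect little more than drift. A loaded tip taken into antibody without EGFR would check this if a rise appeared.

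I also wonder whether closely packed antibodies could share receptors or hold some by one arm, leaving epitopes free. That could happen with other binding geometries, but it is excluded by the supposition I'm sketching. Likewise, the soluble antibody cannot steal receptor unless an arm first lets go.

So I'd draw a clear rise during the 600 seconds in EGFR, bending towards a plateau as the antibodies fill with at most one receptor each. By mass, that is very roughly half the antibody loading shift or less. For the 300 seconds in unbiotinylated antibody, I'd draw an essentially flat line at the level already reached, with no second association and no appreciable decay, apart from perhaps a tiny step on changing wells.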